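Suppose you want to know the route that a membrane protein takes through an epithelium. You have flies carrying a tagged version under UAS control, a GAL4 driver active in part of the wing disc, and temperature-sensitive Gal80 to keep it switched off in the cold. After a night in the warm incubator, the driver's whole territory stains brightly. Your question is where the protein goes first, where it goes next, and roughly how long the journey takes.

That overnight picture mixes molecules of every age in cells packed side by side, so it cannot give you an order. You need a short pulse. You might expect a blank disc until six or eight hours, but two hours can already give detectable protein in single, well-separated cells. Each stands out against dark neighbours, and you have made no clones. Perhaps cells escape Gal80 at different moments, although that remains untested.

Here is how to use this. First, rear the larvae at 18 °C and give them two hours at 29 °C. Second, fix some at once and put the others back at 18 °C, collecting them one, two and four hours later.

Third, and this matters most, search the driver's territory at high magnification and image the full height of the cells. Take your background from the non-expressing region. Newly made Notch, for example, lies in endoplasmic reticulum puncta around the nucleus. An apical section can miss these entirely, and a casual observer may call them endosomes.

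Fourth, adjust the pulse. Shorten it if labelled cells run together, and extend it if you find none.

Fifth, identify each location. For Notch, expect overlap with Calnexin at the start and with Golgin84, apical to the nucleus, at one hour. At two hours, expect signal over the entire apical membrane, which you can compare with endogenously tagged Notch. At four hours, check for endosomes with Rab5 and Rab7, and for nuclear entry of an intracellular tag with a DNA stain. Do not wait for the subapical honeycomb, which takes much longer induction.

Finally, check that the compartments fill in order, and compare mutants with wild type from the same insertion site. These timings are qualitative and apply to Notch with hh-GAL4, chased at 18 °C, so recalibrate for your own system. You can detect gross defects this way, but you cannot rule out small changes in rate.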